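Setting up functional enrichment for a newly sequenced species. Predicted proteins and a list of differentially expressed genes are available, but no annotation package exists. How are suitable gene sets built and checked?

Run the whole predicted proteome through eggNOG-mapper and InterProScan (with GO output enabled), then use the results as custom gene sets in clusterProfiler. No annotation package is needed.

Check proteome completeness with BUSCO first, and use one representative protein per gene. Merge the GO assignments into a two-column table of term and gene, remove duplicates and obsolete terms, and propagate to ancestors through is_a and part_of using one GO release. Pass this to enricher as TERM2GENE, keeping sets of about 10 to 500 genes and applying Benjamini-Hochberg correction. The background should be the annotated genes actually tested for differential expression. Analyse up- and downregulated genes separately.

For pathways, map KEGG orthologue assignments from eggNOG-mapper or KofamScan. If a well-annotated close relative exists, transferring terms through OrthoFinder orthologues can add detail.

To check the sets, confirm that gene IDs match the expression table, and compare annotation coverage between the gene list and background. Roughly half to three quarters of genes receiving GO terms is common. Ribosome, proteasome and glycolysis sets should look nearly complete, while implausible terms suggest overzealous transfer or contamination.

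Finally, inspect the genes behind the top hits, because one tandem family or a group of transposon proteins can produce several significant terms. If correctly annotated genes sit under a broader term that doesn't fit them, trace the path between the terms, since a link in GO itself can be wrong, and rebuild that set without the misplaced branch. If the list is short, GSEA on all genes ranked by test statistic is often more informative.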